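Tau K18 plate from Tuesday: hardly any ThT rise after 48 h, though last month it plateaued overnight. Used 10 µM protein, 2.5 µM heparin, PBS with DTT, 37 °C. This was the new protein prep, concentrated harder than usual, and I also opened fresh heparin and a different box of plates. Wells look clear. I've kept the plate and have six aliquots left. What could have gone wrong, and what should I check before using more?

My first suspect is the new prep. Hard concentration can lose K18 to the membrane, aggregates or disulfide-linked species. Spin a little of one aliquot and compare it with last month's protein, if available, on reducing and nonreducing gels. A280 is unreliable because K18 lacks tryptophan. Correct any shortfall, and treat dimers with fresh DTT or 1 mM TCEP.

Next comes heparin, since lots vary and both too little and too much slow assembly. Recheck the molecular weight used in your calculation. The plates are less likely, but confirm they have the same coating.

First, though, add fresh ThT to a saved well and spin another for a gel. A signal jump or pelleted tau suggests a detection problem. Then use that same aliquot to compare old and new heparin and plates. If everything stays flat, repurify by SEC.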